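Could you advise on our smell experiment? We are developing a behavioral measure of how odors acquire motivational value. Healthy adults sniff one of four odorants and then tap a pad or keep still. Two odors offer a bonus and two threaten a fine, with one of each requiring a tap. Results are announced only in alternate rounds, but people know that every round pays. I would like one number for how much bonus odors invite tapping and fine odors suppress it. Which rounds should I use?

Most people would choose the silent rounds as the purer measure. Plan instead for silence to magnify the effect, even if total errors fall, because tapping tends to decline mostly when a fine threatens.

For announced and silent rounds separately, calculate 2 × (tap rate for bonus odors − tap rate for fine odors), and report both numbers. Inspect each odor's accuracy before interpreting the gap. Feeling less control or becoming warier could each widen it without any odor gaining value. This prediction is extrapolated from visual cues, so let your comparison test it.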